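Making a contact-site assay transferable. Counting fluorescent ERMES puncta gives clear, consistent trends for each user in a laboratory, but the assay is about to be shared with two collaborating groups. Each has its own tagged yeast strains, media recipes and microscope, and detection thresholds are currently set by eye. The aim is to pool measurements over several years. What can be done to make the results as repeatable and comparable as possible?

The biggest gains will come from replacing thresholds set by eye with one shared analysis pipeline, and running a common reference strain in every session. Detect spots in 3D relative to local noise, specify sizes in micrometers, and validate against blindly annotated images from all three microscopes. Then freeze the software version.

Distribute one strain with a mitochondrial marker and an endogenous tag on Mdm12 or Mdm34, such as Mdm34-mNeonGreen, because subunit, fluorophore and background can all affect counts. Groups that need their own strains should compare them directly with it. Anyone using tagged Mmm1 should count only puncta touching mitochondria, since in some cells it also forms spots elsewhere that lack the other ERMES subunits. Restart cultures from frozen stocks, and agree on one synthetic medium, carbon source, temperature and harvest density, such as OD600 0.4 to 0.6.

Match imaging as closely as possible, with a numerical aperture near 1.4, pixels of 65 to 100 nm and whole-cell stacks at 0.2 to 0.3 µm steps. Check beads and illumination power monthly. Record cell size and spot intensity too, since poorer resolution merges neighboring puncta.

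Before pooling, have each site measure the same blinded control and treatment in at least three independent cultures. Treat cultures as replicates and include site and session in the statistical model. If absolute counts still disagree, pool effects relative to each session's reference.

Keep all raw images and metadata so that everything can be reanalyzed, and run old and new conditions side by side whenever equipment or media lots change.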